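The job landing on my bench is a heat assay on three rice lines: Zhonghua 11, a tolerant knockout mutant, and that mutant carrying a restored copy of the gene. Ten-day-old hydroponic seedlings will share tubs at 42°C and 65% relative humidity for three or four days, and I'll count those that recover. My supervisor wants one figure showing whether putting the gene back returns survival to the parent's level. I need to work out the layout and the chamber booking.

Humidity would complicate this if I had to explain why the mutant survives. Over days at 42°C, these seedlings lose shoot water even with their roots submerged, and saturated air narrows the advantage of a water-conserving mutant. A claim about mechanism would call for moderate and saturated air, plus leaf water measurements.

My figure only asks whether restoring the gene reverses the phenotype, and all three lines will sit side by side. Whether the gene acts through water loss or something else, putting it back should undo its knockout's effect under that same condition. One humidity answers the question, so I'll run the ordinary assay.

1. I'll confirm the genotypes and germinate all lines together, so that age and seedling size are comparable. I'll include independent restored lines if we have them.
2. I'll put every genotype in each replicate tub and randomize their positions, so none always gets the edge or the fan.
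3. Each tub will hold 4.5 liters of nutrient solution, replenished daily. A matching set will stay at 28°C to show that all lines grow without the stress.
4. At ten days old, the test plants will go to 42°C and 65% humidity. I'll record both settings throughout and remove separate tubs after three and four days.
5. After ten days of recovery, I'll count plants with new green growth, with the genotype labels hidden.
6. I'll calculate survival as 100 × survivors/seedlings treated for each line in each tub, and compare the lines using tubs as replicates.

If the mutant outlives the parent and the restored line drops back to the parent's level, I'll report that the gene reverses the phenotype under these conditions. I'm booking one chamber at 65%.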